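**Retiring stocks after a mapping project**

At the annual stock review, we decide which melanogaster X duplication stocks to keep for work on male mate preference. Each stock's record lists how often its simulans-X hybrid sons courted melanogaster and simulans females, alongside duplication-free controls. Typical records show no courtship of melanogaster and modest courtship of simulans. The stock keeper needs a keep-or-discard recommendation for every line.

Discarding on these records could lose a segment that shifts preference without overcoming rejection of pure melanogaster females.

1. Retest each line, half with F1 hybrid females and half with simulans females. Hybrids are less strongly rejected, letting partial changes show.
2. Compute the line's F1 courtship rate minus its simulans rate. Benchmark against fellow carriers, because duplication-free controls court much more overall.
3. Prioritize stocks with positive differences passing Holm-corrected Fisher's exact tests, and confirm them, since this assay is lightly validated.
4. Label retired regions "unresolved", because duplications miss recessive alleles.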